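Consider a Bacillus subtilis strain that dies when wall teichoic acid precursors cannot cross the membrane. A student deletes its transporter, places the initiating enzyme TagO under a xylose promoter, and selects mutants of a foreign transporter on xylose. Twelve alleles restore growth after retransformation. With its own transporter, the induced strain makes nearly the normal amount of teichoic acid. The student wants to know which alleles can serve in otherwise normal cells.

Test all twelve with TagO under native control, because most may fail there. Nearly normal output through an efficient transporter does not measure the extra burden on a weak one, which may barely sustain life on xylose. Keep an inducible native transporter switched on elsewhere while placing each allele at the native transporter locus, retaining its promoter and ribosome-binding site. Plate dilutions with and without inducer, comparing colony counts and sizes against native and unmutated foreign controls. Where growth persists, delete the inducible copy and confirm polymer production. Report each background separately.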